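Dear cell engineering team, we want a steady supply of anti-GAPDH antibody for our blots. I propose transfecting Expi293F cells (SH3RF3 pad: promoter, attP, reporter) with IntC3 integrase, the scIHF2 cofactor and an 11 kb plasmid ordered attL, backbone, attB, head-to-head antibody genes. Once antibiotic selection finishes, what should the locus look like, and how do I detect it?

Inserts form when the integrase joins the pad's attP to a donor site. In your system, selected, targeted clones chiefly carry the attL product, backbone and all: promoter–attP–backbone–attB–genes–attL–reporter. Looking solely for attB junctions misses them.

Test the selected pool with a promoter primer against both a backbone primer (attL entry) and a primer where the antibody cassette begins (attB entry). Sequence the bands, because the latter pair might stretch across backbone. Then choose individual clones by confirming both junctions, internal order and copy number.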